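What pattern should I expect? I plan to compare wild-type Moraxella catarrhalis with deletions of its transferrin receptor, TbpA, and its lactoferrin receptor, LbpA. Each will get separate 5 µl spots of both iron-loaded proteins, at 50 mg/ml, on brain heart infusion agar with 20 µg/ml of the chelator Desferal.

Best answer: Growth sits downstream of uptake, and downstream signals can persist through a different mechanism after the usual one stops. In fly memory neurons, axonal calcium can look normal with spiking almost gone, probably because slow depolarisations let calcium in.

Your equivalent is iron that probably leaks from transferrin to other transporters, making TbpA look unnecessary. Lactoferrin binds iron more tightly.

So expect the LbpA deletion to fail on lactoferrin, but the TbpA deletion to grow fully on transferrin, even with no lawn. Calibrate each protein separately over 10–50 µg/ml, choosing levels where its receptor mutant fails and wild type flourishes. That's typically 30–50 for transferrin and 20–50 for lactoferrin. Test any further knockouts at both ends, as high Desferal can make accessory genes seem essential.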